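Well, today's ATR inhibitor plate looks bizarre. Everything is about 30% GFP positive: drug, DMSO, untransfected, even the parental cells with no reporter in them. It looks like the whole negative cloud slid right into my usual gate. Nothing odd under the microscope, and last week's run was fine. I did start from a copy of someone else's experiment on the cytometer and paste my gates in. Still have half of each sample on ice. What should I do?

Most likely the copied experiment has a higher GFP detector voltage or gain, pushing autofluorescence into your old gate. Your samples are probably fine.

1. Keep them on ice and compare the settings with last week's file, including laser, filter, scatter and compensation.
2. Restore your settings, ideally by duplicating your own experiment.
3. Run a little of the parental sample. If the cloud drops back, gate live singlets and set the GFP gate to about 0.1% or less on untransfected reporter cells.
4. Confirm that DMSO positives are on scale, then rerun everything today with identical settings.

If the settings already match, rinse the fluidics and run QC beads, or switch cytometers. Regating today's files against their own negatives also works, provided the positives are resolved and on scale.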